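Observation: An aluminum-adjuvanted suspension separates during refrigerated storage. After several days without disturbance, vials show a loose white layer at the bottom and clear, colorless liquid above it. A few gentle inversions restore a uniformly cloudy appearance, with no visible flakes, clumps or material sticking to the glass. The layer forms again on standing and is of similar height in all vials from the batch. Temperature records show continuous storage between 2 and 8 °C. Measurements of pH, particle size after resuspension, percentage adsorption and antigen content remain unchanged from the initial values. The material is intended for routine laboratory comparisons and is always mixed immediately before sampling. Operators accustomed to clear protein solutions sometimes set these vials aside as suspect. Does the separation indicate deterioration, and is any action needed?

No, this is normal settling, and the vials are fine to use. Aluminum adjuvants consist of particle aggregates a few micrometers across, which sink on standing and carry the adsorbed antigen with them. A loose layer that disperses easily beneath clear liquid is exactly what you would expect. The consistent sediment height, temperature records and unchanged measurements all support that, so no investigation or extra testing is needed.

Keep storing the vials at 2 to 8 °C, away from freezer compartments and cold back walls, because freezing causes irreversible clumping. Before sampling, invert gently about ten times, or until the liquid is uniformly cloudy and the bottom is clear of sediment. Sample promptly and remix between withdrawals, since drawing from a partly settled vial changes both that aliquot and the concentration left behind.

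The one useful action is to reassure the operators. Add a line to the label or procedure, such as "White sediment with clear liquid above is normal. Invert until evenly cloudy before use." Photographs of a settled and a mixed vial on the refrigerator door will help.

A vial only needs setting aside if it develops persistent flakes or clumps, a cake that will not disperse, discoloration or much faster settling than its neighbors, or if it may have frozen. Those already set aside for separation alone can return to use, provided they stayed refrigerated.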